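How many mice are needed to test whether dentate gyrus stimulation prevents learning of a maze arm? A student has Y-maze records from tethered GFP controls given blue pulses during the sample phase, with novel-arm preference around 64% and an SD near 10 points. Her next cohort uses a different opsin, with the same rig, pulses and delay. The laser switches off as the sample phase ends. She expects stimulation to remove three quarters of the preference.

Most people would start from the existing control mean, and here that is right. Each score is chance plus a novelty margin plus individual variation. Light during the delay and test can erase that margin even in controls, but her illumination still ends with sampling, so the 14-point margin carries over.

Removing three quarters gives D = 0.75 × 14 = 10.5. The difference between two group means has variance 2 × SD²/n. For 80% power at two-sided 5%, D must span 2.8 standard errors, giving n ≈ 16 × SD²/D². She needs about 15 mice per group.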